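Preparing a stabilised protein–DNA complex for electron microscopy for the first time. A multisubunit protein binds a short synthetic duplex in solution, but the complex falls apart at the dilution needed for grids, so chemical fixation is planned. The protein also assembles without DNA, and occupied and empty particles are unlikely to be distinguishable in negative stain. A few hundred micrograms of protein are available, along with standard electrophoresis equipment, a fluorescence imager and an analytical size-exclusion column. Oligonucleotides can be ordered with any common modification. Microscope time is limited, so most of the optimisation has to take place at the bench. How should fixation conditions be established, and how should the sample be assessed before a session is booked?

Titrate glutaraldehyde using fluorescent DNA, and choose the mildest condition that retains DNA after dilution. A crosslinked protein band alone cannot show occupancy.

1. Order a Cy5-labelled duplex. Assemble in HEPES, avoiding Tris, at about 1 µM complex, or higher if needed to exceed the Kd comfortably, with 1.5-fold DNA.

2. Fix 1 to 2 µg portions with 0, 0.01, 0.025, 0.05 and 0.1% fresh glutaraldehyde for ten minutes at room temperature. Quench with 100 mM Tris. Include protein-only, DNA-only and, if binding is sequence-specific, scrambled controls.

3. Run native and cold SDS gels with unheated samples, imaging Cy5 before protein staining. Reject conditions giving aggregates. Although glutaraldehyde reacts poorly with duplex DNA, a short duplex can stay with fixed protein in SDS, so overlay the images to see which oligomers carry it. Your protein may lose some or all of its DNA in SDS, so trust the native gel if they disagree.

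4. Dilute to grid concentration, typically 10 to 50 µg/mL, add 100-fold unlabelled duplex, wait 30 minutes and compare fixed and unfixed samples on a native gel.

5. Scale up to 50 to 100 µg at the same concentration and run size exclusion. Estimate occupancy from dye and protein measurements against standards, remembering that DNA absorbs at 280 nm.

Book when you have a symmetrical peak at the expected size, mostly occupied and stable on dilution. Stain grids from fresh fractions, as they store well.

If fixation causes aggregation, try GraFix. If DNA escapes on dilution, try 0.5 to 1% formaldehyde. A biotinylated duplex with monovalent streptavidin can help mark occupied particles in class averages.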